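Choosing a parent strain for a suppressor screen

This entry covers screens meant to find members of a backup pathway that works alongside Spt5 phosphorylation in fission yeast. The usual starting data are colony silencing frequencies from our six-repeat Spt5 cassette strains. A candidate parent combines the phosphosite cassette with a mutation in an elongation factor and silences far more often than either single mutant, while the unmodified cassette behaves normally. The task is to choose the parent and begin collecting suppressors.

1. Count the short cassette as a third mutation. It can create synergy within one pathway despite looking normal alone, so the backup pathway may not exist.
2. Rebuild the substitution in all eighteen native repeats at the endogenous locus, which removes that extra mutation.
3. Measure wild type, both singles and the double at each length, because single mutants can conceal a length effect.
4. Screen with the full-length double if its synergy persists. If it resembles the stronger single, rethink the screen, because suppressors of the short strain might merely compensate for missing repeats.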